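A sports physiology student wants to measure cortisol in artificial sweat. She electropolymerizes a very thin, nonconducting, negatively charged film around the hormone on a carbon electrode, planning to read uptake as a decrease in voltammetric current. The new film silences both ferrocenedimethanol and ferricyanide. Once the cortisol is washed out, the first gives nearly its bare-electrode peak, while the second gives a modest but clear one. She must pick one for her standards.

**Which probe should she favour?**

She should favour ferricyanide. Its reduced peak shows that the washed film still controls its reaction, allowing bound cortisol to restrict it further. Ferrocenedimethanol is now barely impeded and will probably miss uptake.

**Why does the initial silence not qualify both?**

Washing makes the film thinner and leakier, so earlier blocking cannot predict sensitivity.

**How can she verify the choice, given the scant evidence across polymers?**

She should measure each probe before (I₀) and after (I) cortisol exposure, calculate (I₀ − I)/I₀, and seek a large value that clearly exceeds a non-imprinted film's.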